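Slice a heat-set pea protein gel made with calcium, and you may find holes left by trapped air. They probably explain why it yields easily under compression, a result readily blamed on a weak protein network.

Brain imaging has its own cavities. Large, fluid-filled ventricles may contaminate diffusion measurements in nearby white matter and dilute spinal fluid proteins, suggesting a biological link between the two. In each case, architecture may be entering a measurement meant to describe something else.

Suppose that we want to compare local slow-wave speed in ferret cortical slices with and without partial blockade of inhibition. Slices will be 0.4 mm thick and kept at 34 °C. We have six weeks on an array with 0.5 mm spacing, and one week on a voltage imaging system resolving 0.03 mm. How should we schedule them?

This treatment may likewise alter architecture along with the property of interest. Small bends in the front correspond to the holes and ventricles, although the array cannot show them. In anaesthetised mice, coarse sampling renders complex waves more planar and faster, probably by merging divergent timing gradients, and can reverse two conditions. Slices might follow suit: if untreated waves are more irregular, their inflated speed could mask a real acceleration under blockade.

Schedule the imaging first, since neither a shared array nor good planarity on it excludes this. Record both conditions, downsample by stages to 0.5 mm, and redetect the waves each time. If the ranking holds toward fine spacing, use the six weeks for replication. If it reverses, report that, and treat the array's values as apparent speeds at 0.5 mm.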